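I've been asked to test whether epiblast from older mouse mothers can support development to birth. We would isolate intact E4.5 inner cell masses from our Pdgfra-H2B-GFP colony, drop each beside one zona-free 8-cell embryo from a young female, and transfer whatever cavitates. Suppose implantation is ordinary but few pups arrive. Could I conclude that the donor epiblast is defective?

Dropping leaves it to chance which side of a layered tissue meets the cells that must cover it. If its epithelial side points away, the covering can fail, probably because polarised sheets don't spread over one another.

My layered tissue has primitive endoderm on one side. Left outward, that endoderm occupies surface that should be trophectoderm, and the embryo can cavitate and implant yet never be born. I would get the supposed result from perfectly healthy donors, and overestimate the harm of maternal age.

So I couldn't draw that conclusion. I need every pair built with endoderm touching the host and epiblast facing out. I'll turn the GFP layer towards the blastomeres under fluorescence, stick them together in phytohaemagglutinin, and look again in the culture well. I'll orient young-mother donors identically for comparison, and exclude any blastocyst with reporter-positive endoderm on its surface.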